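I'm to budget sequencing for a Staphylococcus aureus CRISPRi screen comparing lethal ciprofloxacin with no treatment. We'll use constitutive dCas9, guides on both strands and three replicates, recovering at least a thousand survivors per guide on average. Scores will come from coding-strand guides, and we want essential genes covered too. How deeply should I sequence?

A bottleneck after killing is the obvious worry, but a thousand survivors per guide is ample. I'm less comfortable that a whole class of perturbations is being written off unmeasured. Weakened things usually keep some activity, and a sufficiently responsive target will reveal it. A light-controlled RNA editor, for instance, can switch on its reporter in darkness, because its abundant enzyme works without being recruited.

My supposed off state is the template-strand guide, which represses a little, and my responsive targets are ribosomal genes. Their strong guides will disappear before treatment, while their weak ones persist and, in this organism, tend to protect against bactericidal drugs. I could buy enormous depth chasing vanished guides and still miss translation altogether.

So I'll budget for counting template-strand guides as partial loss-of-function alleles. A pilot will show the count below which replicates disagree, and I'll sequence enough to put the persisting weak guides above it. Genes with at least two adequately counted coding-strand guides get the usual score. Essential genes that have lost theirs get a separate, labelled template-strand score, log2(stressed/untreated), judged against non-targeting guides and plotted by functional class.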